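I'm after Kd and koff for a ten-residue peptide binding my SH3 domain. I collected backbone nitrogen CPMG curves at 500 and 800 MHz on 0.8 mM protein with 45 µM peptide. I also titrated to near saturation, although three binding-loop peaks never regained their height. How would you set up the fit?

Take Kd from your titration and use it to fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total protein and peptide, and S = P + L + Kd. Fit free and bound R2 independently, then calculate koff = (1 − pB)kex.

Your unrecovered peaks suggest exchange among bound conformations, which even short peptides can undergo. An equal-R2 fit misreads the added relaxation as lower occupancy, overestimating Kd perhaps tenfold despite accurate shifts. How often this happens is unknown, so check that fit's Kd against your titration too.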